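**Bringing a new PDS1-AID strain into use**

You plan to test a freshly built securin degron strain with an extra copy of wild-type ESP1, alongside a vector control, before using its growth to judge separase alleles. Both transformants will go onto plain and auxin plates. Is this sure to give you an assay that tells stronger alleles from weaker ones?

1. Run the check without presuming success. Excess separase activity sickens depleted W303 at 25°C, so treating the degron as a null can invert conclusions, but your strain or depletion depth may differ.
2. Add a known mild hypomorph if available, because extra ESP1 probes only increases.
3. Stop if the copy changes nothing, which leaves you uncalibrated, or rescues, which suggests insufficient separase.
4. Proceed if it harms growth on auxin alone. More activity is then detrimental, so log alleles that help as probably weaker and those that hurt as probably stronger.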